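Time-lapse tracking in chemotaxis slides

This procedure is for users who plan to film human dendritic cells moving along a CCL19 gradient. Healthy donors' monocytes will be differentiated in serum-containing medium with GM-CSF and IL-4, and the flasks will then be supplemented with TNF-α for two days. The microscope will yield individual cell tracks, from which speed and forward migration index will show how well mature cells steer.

Supplementing the original flask leaves IL-4 present during maturation, which removes at least half the surface CCR7 and weakens chemotaxis before any cell reaches the microscope.

1. Harvest on day five and discard the supernatant, since it contains IL-4.
2. Rinse well in RPMI, as small residues could matter.
3. Incubate for 48 hours in new RPMI containing 10% fetal calf serum, GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). Excluding IL-4 doubles or triples CCR7, the receptor for CCL19.
4. Load these cells into the slide and begin recording.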